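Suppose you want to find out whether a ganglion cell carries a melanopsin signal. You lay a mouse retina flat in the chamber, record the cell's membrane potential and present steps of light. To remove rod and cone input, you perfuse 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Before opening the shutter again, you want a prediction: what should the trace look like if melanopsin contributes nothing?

Most of you would draw a flat line. For a cell with OFF input, draw a shallow hyperpolarization lasting the whole step, then recovery, perhaps with a burst. This much DNQX seems to spare some GluK1 kainate receptors on OFF bipolar cells, leaving excitation in darkness that light removes.

Save your nearly flat line for a bath that also contains 1 μM ACET, which antagonizes those receptors. Work up to it through four conditions: control, L-AP4, all three blockers, and all three plus ACET. Each time, use roughly 15-second steps between 11 and 13.5 log photons/cm²/s. Measure the voltage floor beneath the spikes over the last five seconds against baseline, then look at offset. Include equally long recordings without ACET to rule out delayed wash-in. Invoke melanopsin when a slow depolarization grows with brightness and withstands all four drugs.

This leakage is documented in just one cell type, and laboratories differ, so test your own preparation. Do it with voltage recordings, because population firing can look fully blocked while the hyperpolarization persists.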